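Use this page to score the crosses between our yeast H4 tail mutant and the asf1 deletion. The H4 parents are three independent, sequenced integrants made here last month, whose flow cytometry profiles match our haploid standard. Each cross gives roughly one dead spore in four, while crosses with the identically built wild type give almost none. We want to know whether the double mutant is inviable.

Hastily dismissing these deaths as a strain artifact could discard a real interaction. That worry applies to unchecked library stocks, which can turn diploid and still mate. These parents are fresh, verified haploids, so score normally without rebuilding.

1. Genotype the survivors, because their markers reveal what each tetrad is missing.
2. Infer the dead spores' genotypes from 2:2 segregation, to see whether death is confined to one class.
3. Report synthetic lethality if double mutants consistently die while the other classes live in all three crosses, since agreement makes a stray mutation unlikely.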